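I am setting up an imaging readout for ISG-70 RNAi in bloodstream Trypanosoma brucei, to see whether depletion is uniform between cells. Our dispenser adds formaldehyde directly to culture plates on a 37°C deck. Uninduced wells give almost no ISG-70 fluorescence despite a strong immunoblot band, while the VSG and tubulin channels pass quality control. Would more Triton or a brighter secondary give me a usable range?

Change the fixation before buying anything. ISG-70 sits below the top of the VSG layer, which formaldehyde at 37°C appears to seal. Extra detergent will not break those cross-links, and a brighter secondary is useless if the primary never binds. Your two control antigens stain either way. As it stands, undepleted cells could be scored as complete knockdowns.

Take the plates off the heated deck. Merely dispensing cold fixative into warm wells is unreliable, since the cells themselves must already be chilled.

1. Transfer each culture to a deep well holding five volumes of ice-cold buffer (PBS, pH 7.5, with 10 mM glucose and 40 mM sucrose).
2. Spin at 4°C, give one cold wash, and resuspend on ice.
3. Dispense an equal volume of ice-cold 6% paraformaldehyde and incubate for 10 minutes at 0°C.
4. Wash twice and transfer to poly-lysine plates for blocking and staining.

Support for this effect is only qualitative, so verify that uninduced cells now stain and that fluorescence follows your immunoblot after induction.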